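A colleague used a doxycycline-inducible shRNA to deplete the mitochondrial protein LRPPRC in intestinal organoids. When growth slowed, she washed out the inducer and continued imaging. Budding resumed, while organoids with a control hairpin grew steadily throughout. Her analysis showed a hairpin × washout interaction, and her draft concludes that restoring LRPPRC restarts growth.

That conclusion is premature. Doxycycline inhibits mitochondrial translation and may selectively stunt depleted organoids, so drug relief alone could give the same interaction and unaffected controls. She should keep doxycycline constant and randomize slowed cultures to empty vector or shRNA-resistant LRPPRC, titrated to near-normal levels. Washout becomes a comparison arm, with protein measured throughout. Transgene-driven regrowth would support her claim, whereas regrowth only after washout, despite good delivery, would implicate the drug. Findings on this sensitivity vary among labs, so she should also test doxycycline on organoids depleted by other means.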